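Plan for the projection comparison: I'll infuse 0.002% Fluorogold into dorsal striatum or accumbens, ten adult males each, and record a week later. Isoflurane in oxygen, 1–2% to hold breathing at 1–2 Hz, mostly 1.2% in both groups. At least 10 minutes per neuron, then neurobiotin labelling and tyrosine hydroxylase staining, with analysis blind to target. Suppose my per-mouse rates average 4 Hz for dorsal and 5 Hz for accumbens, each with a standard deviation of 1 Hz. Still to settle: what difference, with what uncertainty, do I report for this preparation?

With the mouse as the unit, the difference is 5 − 4 = 1 Hz, and its standard error is √(1/10 + 1/10), or 0.45 Hz. With 18 degrees of freedom, the 95% margin is 2.10 times that, or 0.94 Hz.

Isoflurane can alter dopamine neuron firing, so unequal anaesthetic depth could bias the comparison. However, both groups are titrated to the same breathing range and mostly receive 1.2%. Even a mean imbalance of 0.1 percentage point would require an implausibly steep effect, about a 20% rate change over that small step, to explain the gap. Occasional adjustments are more likely to add scatter, which the standard deviations already include. Tracer toxicity is also an unlikely explanation, given the very dilute Fluorogold and the same one-week interval in both groups.

The result to report is that identified accumbens-projecting dopamine neurons fired 1.0 Hz faster than dorsal striatum-projecting neurons (95% confidence interval 0.06 to 1.94 Hz; t(18) = 2.24, p ≈ 0.04; ten mice per group) in adult males under isoflurane. The data support a higher rate in this preparation, with a size anywhere from negligible to nearly 2 Hz.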